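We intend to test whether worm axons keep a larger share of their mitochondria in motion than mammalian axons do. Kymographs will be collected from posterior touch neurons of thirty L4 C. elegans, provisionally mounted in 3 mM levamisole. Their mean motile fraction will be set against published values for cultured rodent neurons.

Collect the worm recordings without levamisole, under a flexible PDMS membrane, using one pressure, axonal region and movement threshold. Calculate moving/total per animal. The drug alone roughly doubles this fraction, enough to create or conceal an apparent species difference. That rise could be extra movement or the recovery of movement suppressed by compression. Anterograde speed is also about a quarter lower on levamisole pads, more likely through the drug than the mounting. Only drug-free values, identified as coming from compressed animals, will enter the rodent comparison.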